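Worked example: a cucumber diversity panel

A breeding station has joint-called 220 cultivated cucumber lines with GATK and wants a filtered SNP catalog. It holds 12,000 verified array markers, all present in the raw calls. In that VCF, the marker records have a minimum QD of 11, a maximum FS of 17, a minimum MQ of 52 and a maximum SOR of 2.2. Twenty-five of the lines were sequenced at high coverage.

Use the entire marker list as training and truth, and run variant quality score recalibration as usual.

An array list needs pruning when some of its sites are poorly measured in the sequencing data. Those sites teach the model to tolerate artifacts and pull down the cutoff of a sensitive tranche. They are recognized by QD < 2, FS > 60, MQ < 40 or SOR > 3. Here, even the worst values in the station's own calls are comfortably acceptable, so pruning would remove nothing.

Give VariantRecalibrator all 12,000 markers with a prior of 13, corresponding to about 95% confidence. Run it on the raw callset with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and then apply the 99.9% tranche.

For routine quality control, compare population clusters and linkage disequilibrium decay with those from strictly filtered SNPs in the high-coverage lines. These checks are indirect, but indistinct clusters or much faster decay would be a reason to try a stricter tranche.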